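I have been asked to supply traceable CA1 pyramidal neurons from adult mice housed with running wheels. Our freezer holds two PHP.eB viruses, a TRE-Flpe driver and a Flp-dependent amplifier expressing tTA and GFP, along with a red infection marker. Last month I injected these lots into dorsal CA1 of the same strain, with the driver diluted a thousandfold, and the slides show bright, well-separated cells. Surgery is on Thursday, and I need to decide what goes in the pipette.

Is there any reason not to reuse my mixture? There would be if I were changing cell type. A cell lights up only after leaky Flpe recombines an amplifier and starts the tTA feedback, and the chance of that depends on genome copies, promoter activity and TRE leakiness. Those differ enough that Purkinje cells need roughly 30–300 times more driver than hippocampal neurons.

But my target is dorsal CA1 again, with the same lots, strain and route. Last month's slides already answer the question that a new titration would ask, so I will use the existing recipe.

That means 3 µl of amplifier, 1 µl of thousandfold-diluted driver and 1 µl of twofold-diluted marker. Our stocks have equal titres, so the driver:amplifier ratio is (1 ÷ 1,000) ÷ 3, or 1:3,000, which sits within the usual CA1 range of 1:10,000–1:1,000. I will inject about 250 nl per site, wait three weeks and examine native fluorescence. As before, I will trace cells slightly away from the injection centre, where the arbors overlap less.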